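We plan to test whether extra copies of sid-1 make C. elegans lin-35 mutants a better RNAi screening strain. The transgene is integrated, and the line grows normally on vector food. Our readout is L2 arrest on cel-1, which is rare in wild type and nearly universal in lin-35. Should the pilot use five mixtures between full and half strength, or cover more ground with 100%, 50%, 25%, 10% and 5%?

One might fear that the transgene itself stalls larvae, but normal growth on vector answers that. Your choice turns on diluting a marginal treatment with a pass-or-fail readout. Such a treatment can succeed in nearly everyone and still be only slightly stronger than one that fails.

Here, undiluted cel-1 probably pushes lin-35 just past the knockdown needed for arrest. The broad series could leave both strains arrested at the top and both growing everywhere else, and you might discard an improved strain.

Take the narrow series. Swapping only a third of the culture for vector can lower arrest to about one larva in twenty, although that estimate is thinly supported. Mix density-matched cultures at 100%, 85%, 75%, 67% and 50% RNAi, and keep the strongest that arrests about 5–20% of plain lin-35. That low starting point leaves ample room for a gain when you compare the strains on the same batch.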